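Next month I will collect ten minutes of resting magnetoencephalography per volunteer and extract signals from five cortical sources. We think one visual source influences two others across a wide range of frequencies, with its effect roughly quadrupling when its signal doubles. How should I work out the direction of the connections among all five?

Run partial mutual information on mixed embedding (PMIME), taking nonzero scores as links, and compare it with surrogate-tested partial directed coherence (PDC). Your coupling sounds quadratic. In a simulated five-node system, two such links from one source make PDC invent many connections, whereas PMIME remains nearly correct. Reports from different labs conflict, and carryover to your instrument is unsettled. Simulate your channel count, duration and spectra with and without quadratic links, then count wrong and missing arrows. If only PMIME recovers the wiring, use its map.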